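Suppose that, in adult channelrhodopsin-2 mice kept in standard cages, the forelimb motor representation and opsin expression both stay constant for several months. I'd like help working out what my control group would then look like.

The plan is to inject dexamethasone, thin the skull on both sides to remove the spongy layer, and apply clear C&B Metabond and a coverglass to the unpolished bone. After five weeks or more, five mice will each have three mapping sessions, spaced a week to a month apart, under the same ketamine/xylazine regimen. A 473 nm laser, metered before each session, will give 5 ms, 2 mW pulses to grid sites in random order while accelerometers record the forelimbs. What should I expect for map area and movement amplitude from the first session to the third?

If I imagine these controls drifting despite a stable cortex and a correctly metered laser, the unseen step is light passing through the window. Thinned bone can regrow or cloud, reducing the light delivered, so marginal sites would drop out and movements would weaken.

How likely is that here? Regrowth matters most when bone is left exposed or must stay extremely thin for resolving fine structures. This skull is sealed under clear cement and glass, which fills the surface roughness and generally keeps such windows usable for months. The spongy layer is gone, and five weeks allows most early healing to finish before baseline. I also only need to excite a patch of cortex, which is possible even through intact mouse skull. Shrinking the maps consistently would take a substantial further loss of transmission, and modest remodelling seems unlikely to supply it.

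I also consider anaesthesia, since depth changes within a ketamine/xylazine session and strongly affects evoked movement. However, random site order spreads that effect across the map, and doses at least a week apart should produce little tolerance. I would expect scatter from this, with no consistent direction.

So I expect map area and movement amplitude to show no systematic change from the first session to the third, with map centres staying in about the same place. Individual mice will fluctuate, probably more in amplitude than in position. Photographing the surface vessels each session would flag an occasional clouded or lifted window, but the control plan is sound.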